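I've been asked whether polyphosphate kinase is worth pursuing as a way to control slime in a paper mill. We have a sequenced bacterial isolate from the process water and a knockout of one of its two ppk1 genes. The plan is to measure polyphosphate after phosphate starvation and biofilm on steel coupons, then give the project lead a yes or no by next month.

I need the other mutant too. In passaged Acinetobacter baumannii AB5075, disrupting ppk1B lowers starvation-induced polyphosphate but spares biofilm and motility, while a ppk1A mutant shows the reverse. Labs differ on this, so I must check our isolate. I'll measure polyphosphate, slime and growth in each mutant beside a matched parent, keeping any with normal polyphosphate. Less slime with normal growth makes that copy a candidate, though a neighboring gene or background change could be responsible, so I'll try complementation before naming it. I'll say no only if slime survives losing both copies.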